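Two vials of antiviral interfering particles can give the same count while one suppresses influenza far less well. The weaker probably contains many particles that lack the interfering genome segment but still register in the assay. Telling the vials apart requires a test of suppression itself.

Two blood donors can likewise show strong early signalling when their B cells receive IL-13, although one makes less of the expected surface protein the next day. A clipped form of the receptor permits the first event and hinders the second. In both cases, the convenient assay asks less of the sample than the real task does.

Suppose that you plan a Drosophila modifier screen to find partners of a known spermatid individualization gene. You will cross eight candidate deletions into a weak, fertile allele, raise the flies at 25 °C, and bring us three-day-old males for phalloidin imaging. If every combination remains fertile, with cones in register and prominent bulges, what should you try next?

Before ordering more deletions, consider how little a cyst must do to pass this screen, since undemanding tests hide partial failure. Counting bulges, like counting particles, establishes presence. Cone movement, like early signalling, establishes progress. Neither shows that spermatids end up separate, so real enhancers could be thrown away. Unlike the suppression test, though, your functional assay offers no escape, because a testis can supply sperm from its good cysts alone.

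We recommend bringing the same genotypes for transmission electron microscopy. Fertility and normal-looking cones and bulges can persist with about half the cysts unindividualized, although nobody knows how many lines behave this way. Include wild type, the weak allele alone and each deletion alone. Two or three testes each can reveal a large effect, but clearing a candidate takes more. We will select central cysts with differentiated mitochondrial derivatives, and return two defect rates per male, one for membrane enclosure and one for cytoplasm removal.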